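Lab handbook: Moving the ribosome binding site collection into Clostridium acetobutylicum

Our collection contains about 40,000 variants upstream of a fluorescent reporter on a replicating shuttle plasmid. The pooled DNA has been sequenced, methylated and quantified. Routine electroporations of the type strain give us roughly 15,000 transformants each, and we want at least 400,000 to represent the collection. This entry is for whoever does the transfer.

Harvest timing matters most. The customary harvest near OD600 1 yields only thousands of transformants per microgram, whereas this procedure may yield around a thousand times more.

1. Start overnight serial dilutions in anaerobic 2×YTG at 37°C, so that one is still vigorous by morning. Inoculate 10 mL of it into 310 mL.
2. **Harvest at OD600 0.2–0.25.** Young cells may accept DNA better, though that explanation is untested. The roughly fivefold larger culture compensates for low density. For more cells, add volume and never wait longer.
3. Collect the cells in six tubes at 5,000 × g for 10 minutes at 4°C.
4. Wash twice to remove conductive medium, using 40 mL and then 15 mL per pellet of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). Pool into two tubes before the final spin.
5. Resuspend in 1.6 mL altogether to concentrate the cells 200-fold.
6. Add DMSO to 10%, which permits freezing. Proceed immediately, or store at −80°C and thaw for 20 minutes on ice. Verify the reported eight-week shelf life yourself.
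7. Mix 590 µL with at least 10 µg of plasmid, Φ3T I-methylated to prevent restriction. Keep on ice for two minutes in a chilled 4 mm cuvette, then pulse at 2.0 kV, 25 µF and infinite resistance.
8. Add 1 mL of warm 2×YTG and transfer into 9 mL more. Allow at least four hours at 37°C for recovery and marker expression.
9. Pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective clostridial growth medium to avoid lawns.

Other laboratories have had mixed success, so test every batch with a replicating control. Efficiency is colonies/(micrograms × fraction of the whole transformation plated). Near 10³, check harvest density and methylation first. Each change's separate contribution is unknown, and division during recovery can make counts overstate independent clones.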